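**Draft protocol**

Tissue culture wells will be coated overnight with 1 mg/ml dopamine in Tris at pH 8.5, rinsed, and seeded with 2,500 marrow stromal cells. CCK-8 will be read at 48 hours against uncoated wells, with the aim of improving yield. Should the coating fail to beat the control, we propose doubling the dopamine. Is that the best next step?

**Comments**

The fallback assumes that a disappointing treatment was too weak. But something that helps cells settle may also hinder their later growth, and adding more can then preserve or deepen the loss. Doubling the dopamine could cost you further cells.

On good culture plastic, polydopamine alone can raise the signal for about 12 hours, then lower it over 24–72 hours. Contact slows division for unknown reasons, leaving fewer cells of normal activity, although free polydopamine is inert in this respect. Reports conflict, so check first.

1. Compare uncoated wells with the present coating and a briefer, more dilute one.
2. Read at 8, 24, 48 and 72 hours against time-matched controls.
3. Divide blank-corrected signal by DNA-derived cell number, and assess division with EdU.
4. If division slows, reduce or omit the coating, or test grafted collagen as a separate group.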